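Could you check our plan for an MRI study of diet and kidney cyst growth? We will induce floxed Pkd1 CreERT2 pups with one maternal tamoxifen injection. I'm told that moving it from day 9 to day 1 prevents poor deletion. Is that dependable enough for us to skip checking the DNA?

Move to day 1, and still measure kidney Pkd1. Expect roughly 20–30% measured deletion, against about 1% on day 9. That advantage is solid for the allele and Cre line it describes, at 250 mg/kg, though your yield could differ. Those figures come from copy ratios, which mistake retained excised circles for undeleted alleles, so confirm every induction day you use with a calibrated junction assay. Any day 9 group needs sensitivity to 1% or below. Start the diets once pilot litters confirm adequate day 1 deletion.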